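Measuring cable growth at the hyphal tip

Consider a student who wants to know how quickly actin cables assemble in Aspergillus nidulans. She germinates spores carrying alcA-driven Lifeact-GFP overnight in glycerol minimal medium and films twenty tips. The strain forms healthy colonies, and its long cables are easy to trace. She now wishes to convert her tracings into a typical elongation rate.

Such movies arise when Lifeact binds actin filaments, in an amount set by the carbon source. Glycerol derepresses alcA, giving a moderate level that works well for GFP-tropomyosin. Lifeact, however, already stabilizes actin at this level. Cables extend at about a sixth of their normal speed and reach roughly triple their normal length, even in healthy colonies.

The student should therefore prepare fresh cultures overnight at 28°C in minimal medium with 2% threonine and 0.01% glucose. Threonine induces the promoter while the trace of glucose restrains it, so expression falls below the glycerol level and cables stay visible with most of their dynamics restored.

Without changing medium, she should capture frames every 100–200 ms for 30–60 s and divide each focused cable's gain in length by the time taken. Cables should measure about 2–5 µm and grow at roughly 0.4–0.6 µm/s.

Evidence for this medium is thin, and some slowing may persist. A separate GFP-tropomyosin strain, grown on 2% glycerol, provides a check.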